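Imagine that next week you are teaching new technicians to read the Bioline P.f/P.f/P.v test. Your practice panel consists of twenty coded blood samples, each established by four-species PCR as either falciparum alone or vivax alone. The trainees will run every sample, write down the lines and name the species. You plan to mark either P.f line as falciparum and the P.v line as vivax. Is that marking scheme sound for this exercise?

What a line tells you depends on which parasites could be in the tube. On this cassette, falciparum usually brings up T1, the HRP2 line, and sometimes brings up only T2, the falciparum pLDH line. Some malariae and ovale infections also bring up only T2. Reports of that differ among laboratories, which is why a service testing unknown blood should check its lots against PCR-confirmed infections. At the bedside, you would treat for falciparum promptly and leave the species open until it was confirmed.

Now think about what is in your rack. Every tube has been through PCR for all four species, and every tube holds either falciparum or vivax. There is no malariae or ovale to mislead anyone. Could the vivax samples cause the same trouble? Vivax does not typically produce T2, so on this panel a T2 line points to falciparum, with or without T1 beside it. You have no use for an unresolved category here, and further PCR would only repeat what you know.

So run the class in the ordinary way. First, have the trainees check the expiry date and label each cassette with its sample code. Second, have them add blood and buffer as the package insert directs and start a timer. Third, within the stated reading window, they look for the control line and repeat any test that lacks it. Fourth, they record every visible test line, including faint ones. Fifth, they write falciparum for T1, T2 or both, and vivax for the P.v line. Finally, you compare their sheets with the panel's identities and go over any disagreements together.

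When a trainee sees T2 by itself on this panel and writes "falciparum", award the mark. Use the scheme as you planned it.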